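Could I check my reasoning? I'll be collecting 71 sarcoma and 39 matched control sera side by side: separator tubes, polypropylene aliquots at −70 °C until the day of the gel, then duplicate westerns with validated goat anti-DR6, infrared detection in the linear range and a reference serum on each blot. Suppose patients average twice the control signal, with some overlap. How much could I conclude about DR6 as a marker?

The obvious reading is that serum DR6 is higher in sarcoma. With 71 patients and 39 controls, linear detection and a reference on every blot, a twofold difference with some overlap should be statistically convincing.

Could freezing and thawing have produced it by degrading or aggregating DR6? The controls would have to lose about half their signal relative to the patients. But both groups are collected side by side, stored at −70 °C and thawed from aliquots on the day of the gel. Any loss from that single thaw should be small and shared, leaving the ratio essentially intact.

The overlap means that any cutoff will misclassify some people, and an ROC curve will give you that trade-off between sensitivity and specificity. Diagnostic use would then need an independent cohort that includes conditions resembling sarcoma. Your reading holds: serum DR6 would be about twice as high on average in these patients, making it a credible candidate marker.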